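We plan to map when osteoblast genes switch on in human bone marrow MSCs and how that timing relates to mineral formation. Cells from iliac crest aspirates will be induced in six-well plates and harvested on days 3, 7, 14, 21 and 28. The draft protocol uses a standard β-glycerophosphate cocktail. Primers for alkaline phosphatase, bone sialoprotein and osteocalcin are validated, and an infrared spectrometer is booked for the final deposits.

In cultures fed β-glycerophosphate, free phosphate has a time course of its own. It accumulates between feeds, falls with each medium change and is released faster as alkaline phosphatase increases, at a pace that varies by donor. Since osteoblast genes respond to phosphate, an apparent developmental switch could reflect a changing dose. The plan therefore supplies the ion directly.

1. Titrate 0.3 M dibasic sodium phosphate with 0.3 M monobasic to pH 7.4, which takes about one part in five of the latter. Sterilize by filtration.
2. Use 1 mL per 100 mL of low-glucose DMEM containing 10% serum, for a 3 mM supplement and roughly 4 mM in total. Drop β-glycerophosphate entirely, as reducing it only dampens the swings.
3. Complete the medium with dexamethasone (100 nM), ascorbate-2-phosphate (50 µM) and HEPES (20 mM). Make it weekly, and feed confluent monolayers on gelatin twice a week through day 28.
4. At every harvest, collect RNA from these wells and from induced partners lacking the supplement. Plot both curves for each donor. Phosphate tends to push osteocalcin up and the other two transcripts down, so the gap estimates its contribution.
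5. Wash and fix parallel layers using Tris-buffered saline, with no phosphate buffer. Scrape them into 1 M HCl, hold at 37 °C for 48 hours and spin down.
6. Run o-cresolphthalein complexone and malachite green assays, and tabulate calcium, phosphate and moles of calcium per mole of phosphate. Once deposits form, treat a ratio much lower than the bone value of 1.63 as likely precipitation, which infrared alone may not reveal. Protein-bound ions contribute too, so reserve phase identification for X-ray diffraction.

This regimen rests on little data and has not behaved consistently across labs. Test it by measuring phosphate in fresh and spent medium during early and late feeds, and interpret gene timing only after confirming that the level held.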